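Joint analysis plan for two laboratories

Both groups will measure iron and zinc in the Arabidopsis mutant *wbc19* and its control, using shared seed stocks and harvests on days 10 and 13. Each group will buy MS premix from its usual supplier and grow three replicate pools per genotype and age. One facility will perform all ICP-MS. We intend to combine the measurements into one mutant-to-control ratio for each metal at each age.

Pooling will depend on what the two premixes contain. Citrate, reportedly present at 50 µM in one product, lowers day-10 iron and brings out a zinc deficit that *wbc19* does not clearly show at that age without it. One site could therefore find roughly half the control's zinc while the other finds no clear gap. Normalising to local controls would not reconcile them.

Each group will first obtain its product's full formulation. If neither includes citrate in any form, both products will be retained, and site will enter the model as a block.

If either includes citrate or is undisclosed, each site will also make MS from individual salts, splitting a batch into 0, 50 and 100 µM citrate at pH 5.7. Both genotypes will grow on these and the local premix.

We will test genotype by citrate at each age, analysing totals and concentrations separately. A discrepancy limited to a premix will prompt a search for another ingredient. We will combine media where ratios agree, and otherwise pool only matching media and report an estimate for each citrate level and age.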